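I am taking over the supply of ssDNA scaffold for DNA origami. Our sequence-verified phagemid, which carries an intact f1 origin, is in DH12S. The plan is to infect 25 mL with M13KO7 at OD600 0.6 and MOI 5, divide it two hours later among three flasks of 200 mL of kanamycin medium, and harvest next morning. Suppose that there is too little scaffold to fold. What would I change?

The obvious fear is that the custom sequence has damaged the packaging origin, but sequencing rules that out.

What stands out is the order of work: a small batch is made productive first and enlarged afterwards. Enlargement pays only if the new cells keep up the work. Should that ability weaken at each division, I could get plenty of biomass and very little product.

Here, 25 mL of infected cells must populate about 600 mL. Diluting infected DH12S can wipe out ssDNA production, though weakening over divisions remains a guess at why. I could end up redesigning a sound scaffold.

I would reverse the order, because with M13KO7 the harvest can reflect how many cells were infected at the outset. Each 200 mL, in a 2 L baffled flask, would reach OD600 0.6 before receiving 3 × 10¹¹ pfu. Infecting at 0.05–0.1 can cost several-fold, and extra helper won't recover it. After two hours I'd add kanamycin to 75 µg/mL, with no fresh medium. Since other groups' findings vary, I'd also dilute a small portion, then compare particles from 1 mL of each culture on a gel before purifying.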